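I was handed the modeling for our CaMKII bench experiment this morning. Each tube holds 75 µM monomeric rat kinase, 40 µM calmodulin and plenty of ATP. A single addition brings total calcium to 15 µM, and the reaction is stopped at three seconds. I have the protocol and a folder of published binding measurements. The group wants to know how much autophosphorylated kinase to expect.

What stands out is that 15 µM calcium must serve 160 µM of binding sites, with only seconds to act. Most calmodulin that gets any calcium will be partly loaded. If I calculated the four-ion form from an equilibrium equation, I could overshoot phosphorylation by two orders of magnitude. Making it the only form that binds kinase would pull the answer down just severalfold.

So I need mass-action equations for zero, one or two ions on each lobe, giving nine free and nine kinase-bound states that share one conserved calcium pool. Wherever loading tightens kinase binding, kinase must tighten calcium binding by the same factor. I will let bound subunits pair and phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one full lobe.

Then I will plot free calcium and every state. If the four-ion species together exceed 3.75 µM, I have a bug. The error sizes come only from monomer models, so I will also ask for a measured time course.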